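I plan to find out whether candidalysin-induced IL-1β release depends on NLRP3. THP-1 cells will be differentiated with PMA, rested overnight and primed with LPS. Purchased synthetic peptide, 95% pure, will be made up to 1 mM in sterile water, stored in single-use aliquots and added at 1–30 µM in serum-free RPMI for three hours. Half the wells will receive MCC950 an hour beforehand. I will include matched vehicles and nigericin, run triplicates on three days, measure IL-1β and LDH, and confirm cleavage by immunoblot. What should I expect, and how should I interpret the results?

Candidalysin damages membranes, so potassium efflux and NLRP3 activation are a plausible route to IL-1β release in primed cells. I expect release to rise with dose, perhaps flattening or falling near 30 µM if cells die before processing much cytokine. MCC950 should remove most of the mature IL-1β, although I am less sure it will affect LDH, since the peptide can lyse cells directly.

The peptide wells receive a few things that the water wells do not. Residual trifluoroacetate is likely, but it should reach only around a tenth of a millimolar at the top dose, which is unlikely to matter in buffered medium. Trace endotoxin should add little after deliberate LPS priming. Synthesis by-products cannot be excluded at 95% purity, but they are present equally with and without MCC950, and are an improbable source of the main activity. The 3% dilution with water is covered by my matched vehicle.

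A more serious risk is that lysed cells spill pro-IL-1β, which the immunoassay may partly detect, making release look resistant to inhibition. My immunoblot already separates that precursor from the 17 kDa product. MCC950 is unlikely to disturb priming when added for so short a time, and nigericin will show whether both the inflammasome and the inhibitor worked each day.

One more thing could enter the peptide wells alone, namely undissolved peptide. Would that give the same result as my hypothesis? It could, because phagocytosed solids are classic NLRP3 triggers, and their IL-1β would be both cleaved and sensitive to MCC950.

Whether this matters for candidalysin had to be found by trying different solvents. Water can leave much of it as micrometre-sized particles, understating potency and producing an NLRP3 dependence that DMSO-dissolved peptide may lack. Laboratories disagree on this, which makes a local check necessary. I will spin some water stock at 100 × g for five minutes and see whether activity concentrates in the bottom fraction.

For the main experiment, I will dissolve fresh powder in neat DMSO at 1 mM and use 0.1–10 µM with matched 1% DMSO, running the water stock alongside and keeping my other controls. I will attribute NLRP3 dependence to soluble candidalysin only if MCC950 blocks the DMSO preparation. If only the sedimenting preparation is blocked, particles are the likelier trigger.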